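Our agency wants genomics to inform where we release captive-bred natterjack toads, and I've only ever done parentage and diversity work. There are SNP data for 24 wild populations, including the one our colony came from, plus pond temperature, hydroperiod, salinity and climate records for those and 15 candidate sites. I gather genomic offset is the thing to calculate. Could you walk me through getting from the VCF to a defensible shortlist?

I'd shortlist on habitat first and use offset to break ties, since it is an unvalidated predictor of release success. Exclude sites lacking shallow, unshaded, low-salinity ponds that usually last through metamorphosis, or open terrestrial habitat.

Filter the VCF, starting around 10x genotype depth, 80 to 90% call rate and 5% minor allele frequency. Remove close relatives, especially if tadpoles were sampled. In the R package LEA, assess structure with PCA and snmf, then impute missing genotypes.

Choose three or four predictors correlated below 0.7, such as hydroperiod, salinity and breeding-season pond temperature, scaling all sites identically. Fit lfmm2 with K guided by that structure. Then use genetic.gap to compare your colony's source environment with each candidate, under current and, where available, projected conditions.

With 24 populations, a joint fit can divide effects noisily among correlated predictors. Since yours probably include the true drivers, also fit each separately (effect.sizes=TRUE), bind the effects as columns of B, and compute dᵀBᵀBd/L, for L SNPs and scaled source-to-site differences d. This may rank sites better, but is unproven on real data, so treat disagreements as uncertainty.

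Repeat with neighbouring K values and bootstrapped populations, and cross-check with redundancy analysis. Flag candidates outside the sampled environmental range. If rankings are unstable, which is plausible given strong drift in natterjacks, use plain environmental distance from the source instead.

Present tiers of sites with their uncertainty, weighing connectivity, chytrid risk and long-term management. Release at three to five over several years, monitoring metamorph output and returning adults.

Genotype the colony too, because it may have drifted from its source, and low diversity could matter more than site matching.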